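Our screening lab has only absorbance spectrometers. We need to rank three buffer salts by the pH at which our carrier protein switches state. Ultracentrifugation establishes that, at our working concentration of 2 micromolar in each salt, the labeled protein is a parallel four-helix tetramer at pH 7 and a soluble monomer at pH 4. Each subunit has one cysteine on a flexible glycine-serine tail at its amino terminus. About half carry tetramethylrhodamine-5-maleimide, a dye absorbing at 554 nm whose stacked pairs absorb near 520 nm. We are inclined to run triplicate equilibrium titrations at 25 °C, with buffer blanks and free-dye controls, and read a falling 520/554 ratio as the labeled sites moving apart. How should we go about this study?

Rhodamine stacking requires two dyes to touch, so the first question is whether the tetramer brings enough of them together. A parallel bundle places all four amino termini at one end, and flexible tails let the dyes meet. With half the subunits labeled at random, the chance that a given dye has at least one labeled neighbor is one minus one half cubed, or seven eighths. Allowing for odd dyes left over, up to three quarters could pair, which is ample.

Signal size comes next. Two micromolar subunits carry about one micromolar dye, giving an unstacked absorbance near 0.08 to 0.1 in a one centimeter cell. That is modest but well above the noise of an ordinary blanked spectrometer. Free rhodamines need far higher concentrations to associate appreciably, so separated monomers should lose the stacked band, and the 520/554 ratio should fall clearly.

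Stacking also contributes some binding energy, so the label could stabilize the tetramer and shift its transition. However, ultracentrifugation already shows that the labeled protein switches between the expected states at this concentration in every salt. Any remaining offset should be broadly shared when the same labeled protein is used throughout, and a shared offset leaves the ranking intact. The soluble monomer at pH 4 also makes precipitation an unlikely explanation for a falling ratio.

Acid or salt could alter the dye spectrum directly. Tetramethylrhodamine absorbance is largely insensitive to pH between 4 and 7, however, and the planned free-dye controls would reveal an effect of any particular buffer. Taking a ratio also cancels the direct optical effect of slight dilution during titration.

The proposed reading is very likely sound, and the study should go ahead as planned. Run the triplicate equilibrium titrations at 25 °C with the blanks and free-dye controls, read the falling ratio as the labeled sites separating, and rank the three salts by their fitted transition midpoints, using the replicate spread to judge the differences.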